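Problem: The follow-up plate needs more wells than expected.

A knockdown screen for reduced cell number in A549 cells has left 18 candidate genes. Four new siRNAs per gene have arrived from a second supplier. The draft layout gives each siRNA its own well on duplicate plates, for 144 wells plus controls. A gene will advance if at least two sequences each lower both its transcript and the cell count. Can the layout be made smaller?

Diagnosis: Separate wells can be wasteful when a screen needs only a gene ranking. There, a pool of four siRNAs can score genes as reproducibly as the mean of the four singles in a quarter of the wells, so you would run pools twice and spend the savings on new sequences. Labs disagree on how well this holds, so check both formats against another vendor's siRNAs before relying on it.

Here, however, a gene advances on what two sequences each do. A pooled well cannot show whether three siRNAs lowered the count or one did so through an unintended target. The draft layout is right.

Action:

1. Keep one siRNA per well, all at the same concentration, on both plates.
2. Compare counts with non-targeting controls on the same plate. The plate median is a poor baseline when every gene is a suspected hit.
3. Average the duplicates for each sequence, and measure its transcript knockdown.
4. Advance the genes for which at least two sequences meet both criteria.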